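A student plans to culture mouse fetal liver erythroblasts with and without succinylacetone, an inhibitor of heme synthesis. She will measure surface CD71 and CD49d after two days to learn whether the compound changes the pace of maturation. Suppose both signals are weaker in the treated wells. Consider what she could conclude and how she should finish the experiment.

**Are the treated cells further along?**
These signals alone cannot say. Heme-deficient, ALAS2-mutant human HUDEP-2 cells carry less of both markers than wild type, yet their slides show proportionally fewer mature erythroblasts. Whether inhibitor-treated mouse cells behave likewise is not established, so her markers need validating.

**Doesn't CD49d confirm CD71?**
No. A single disturbance can move both, so they are not independent witnesses.

**What should she do?**
She should count morphological stages on May-Grünwald-Giemsa slides from both groups, present the counts beside the cytometry, and attribute each maturation claim to its readout.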